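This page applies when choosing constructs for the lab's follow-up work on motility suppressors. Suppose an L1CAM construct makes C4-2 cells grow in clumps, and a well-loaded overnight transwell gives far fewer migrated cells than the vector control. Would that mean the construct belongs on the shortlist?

Shortlisting usually rests on one dense overnight count, but these cells beat controls in a sparse, shorter assay.

1. Run 2 × 10⁴ cells per 24-well insert for a short, piloted time beside 2 × 10⁵ for 16 hours, because the reversal involves both changes together.
2. Calculate each ratio against its own controls, so that opposite effects stay visible.
3. Record both if they disagree, since neither alone establishes individual motility.
4. Shortlist a construct with conflicting ratios only if an independent method, such as single-cell tracking, shows slower movement.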